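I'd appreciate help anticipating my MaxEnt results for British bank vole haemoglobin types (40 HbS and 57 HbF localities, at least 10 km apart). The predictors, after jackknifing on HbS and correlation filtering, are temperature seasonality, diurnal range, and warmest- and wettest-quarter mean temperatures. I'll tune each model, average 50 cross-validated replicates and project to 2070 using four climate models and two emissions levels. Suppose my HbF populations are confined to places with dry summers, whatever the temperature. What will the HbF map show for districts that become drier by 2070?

MaxEnt can only respond to the variables you give it, and all four of yours measure temperature. Wettest-quarter mean temperature reflects which season is wettest, but it says little about how much rain falls in summer. Because you screened predictors on HbS, a variable that matters only to HbF could easily have been dropped.

The HbF model may still fit well today. Britain's drier summers tend to occur in the south and east, where summers are also warmer and temperatures more seasonal, so temperature can stand in for dryness. The projection then carries that association into 2070, whether or not warming and drying still coincide. Tuning, replicates and multiple climate models won't expose this, because they all share the same omission.

I would repeat variable selection for HbF with warmest-quarter precipitation or summer water deficit included, compare models using spatially blocked cross-validation, and map where their projections disagree. If you want to compare the two types directly, use a shared predictor set that covers both.

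As it stands, your map will show no response to drying itself. Districts that become drier will gain or lose suitability according to their temperature changes. Many will probably appear more suitable because they also warm, but a district that warms equally and stays wet could show the same gain, while one that dries with little temperature change will be missed as new HbF habitat.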